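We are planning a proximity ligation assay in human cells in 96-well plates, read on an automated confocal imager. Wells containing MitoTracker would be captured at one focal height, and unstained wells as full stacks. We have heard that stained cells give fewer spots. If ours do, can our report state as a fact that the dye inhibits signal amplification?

No, that explanation is only a possibility. Fewer spots after MitoTracker loading is bench experience from HCT116 cells, and the size of the drop is unknown. A single plane also misses spots that a whole-cell projection includes, which could explain some or all of the difference, and your design confounds depth with dye. To check your plates, image loaded and vehicle-treated wells as identical full stacks, although even a remaining loss would not identify the affected step. Leave the cause open in your report. As a precaution, count projections of unstained wells and reserve stained wells for location.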